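A hasty reader of thin inner-ear sections might conclude that a neuronal promoter labels only neurons. Yet in newborn gerbils, a vector using the synapsin promoter can label most inner hair cells too, perhaps through high local dosage. Each section simply catches very few of them.

Cell sorting has a related trap. The markers CD31 and CD144, used to collect heart-lining cells from stem-cell cultures, also capture blood-vessel cells, whose RNA is then misassigned. Both methods include a population that nobody intended.

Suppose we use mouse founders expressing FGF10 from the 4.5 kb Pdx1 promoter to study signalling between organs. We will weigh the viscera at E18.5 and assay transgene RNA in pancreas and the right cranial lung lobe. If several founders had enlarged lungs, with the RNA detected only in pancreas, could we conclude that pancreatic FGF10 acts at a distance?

That inference assigns a source from a reputation for specificity and one small sample. Unlisted populations can share an activity, and sparse sampling keeps them hidden. Like the hair cells, producers in the untested lobes would be missed, and like the vessel cells, they would have their output credited elsewhere. A local effect would look long-range.

Lung is an expected expression site for this construct. Its weak early Pdx1 activity can persist, probably because FGF10 maintains the expressing progenitors. Expect malformation in roughly half of founders, sometimes in just one lobe. Before assigning a source:

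1. Collect all five lobes from every founder, recording each separately.
2. Run transgene-specific RT-PCR on each, with nontransgenic littermates as negatives.
3. Search several levels of each lobe by in situ hybridization, since a small secreting cluster can alter a large region.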